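Picture a mutation that appears in one bacterial flask, at one sampling, and vanishes. If we score repeatability as shared mutated genes divided by all mutated genes, it enlarges only the denominator. A treatment full of such brief visitors looks less repeatable, even when its lasting changes are just as parallel.

Now picture a scarce protein under a super-resolution microscope. It shows up as faint, scattered dots, and that noise probably weakens its correlation with a membrane marker. Make more protein, and the two can seem to have moved together. Each number, you see, responds to a bystander as well as to its target.

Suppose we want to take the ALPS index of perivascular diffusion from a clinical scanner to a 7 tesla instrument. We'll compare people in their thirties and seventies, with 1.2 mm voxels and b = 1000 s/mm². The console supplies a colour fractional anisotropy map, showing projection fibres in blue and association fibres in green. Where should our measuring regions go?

This ratio is open to a bystander too, and any age difference in the bystander will enter our result. Its numerator is left–right diffusion, which rises when axons cross the voxel in that direction. Like extra protein, and unlike the fleeting mutations, they push the score up. If younger people have more, we'll overstate the perivascular decline with age.

At ordinary resolution, crossing fibres inflate ALPS in voxels of pure colour and normal anisotropy. Smaller voxels might separate some bundles, but we should suspect that interwoven ones remain. So divide the middle tensor eigenvalue by the smallest, and black out the colour map above about 1.8. That threshold is empirical, so check on this instrument's pilot scans that it removes known crossings and spares coherent tracts. Then freeze it, place regions in the surviving blue and green while blind to age, and report conventional values beside them.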